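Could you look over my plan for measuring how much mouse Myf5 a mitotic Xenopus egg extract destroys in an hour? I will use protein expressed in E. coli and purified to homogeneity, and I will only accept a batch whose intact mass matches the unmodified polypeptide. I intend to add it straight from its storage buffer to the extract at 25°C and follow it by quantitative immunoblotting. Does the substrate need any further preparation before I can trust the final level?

Your protein will enter the extract purified and with a mass showing that it carries no phosphates, so you can add it as planned.

Preparation does matter when mouse Myf5 is translated in reticulocyte lysate. That material arrives phosphorylated, and mitotic Xenopus extract degrades it less completely than the same translation treated with phosphatase. With such a substrate, you would compare untreated, phosphatase-treated and mock-treated portions. The likely reason is that the early phosphates give Myf5 a head start toward a stable, hyperphosphorylated form, although kinases brought along in the lysate could be responsible instead. Your preparation contains neither the phosphates nor the lysate, so both explanations lead to the same plan.

Take a sample immediately after mixing and several more through one hour. Keep the blot within its linear range. The extract itself can phosphorylate Myf5 and slow its migration, so add up all the Myf5 bands in each lane and divide by the total at time zero. Report that fraction for the recombinant protein, and proceed without a phosphatase step.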